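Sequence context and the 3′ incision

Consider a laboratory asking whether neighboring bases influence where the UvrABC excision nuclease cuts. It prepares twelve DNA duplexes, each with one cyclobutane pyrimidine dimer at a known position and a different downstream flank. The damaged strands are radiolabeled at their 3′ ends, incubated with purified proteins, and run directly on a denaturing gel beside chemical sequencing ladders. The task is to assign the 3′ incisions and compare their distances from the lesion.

An apparent incision can be misplaced when it is inferred from an amplified XR-seq library. There, KAPA HiFi can copy fragments lacking a 3′ adapter by priming on insert bases resembling the adapter's start. Trimming removes those bases, so the cut seems closer to the lesion and acquires a false downstream motif.

These products, however, go straight from the reaction onto a gel. With no primer, amplification or trimming involved, each band's length reflects a physical end. The ordinary reading is correct, and no flank needs to be excluded.

Assign each product against the ladder from the same substrate, remembering that chemical cleavage destroys the nucleoside it identifies. Because the label is at the 3′ end, the product's length locates the 3′ incision. Count the nucleotides between that bond and the dimer. Subtract the signal in a lane without enzyme, and express each band as a fraction of all incised product in its lane. Compare these distributions across duplexes and replicate reactions. A reproducible shift supports an effect of the flank on cutting under these conditions.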